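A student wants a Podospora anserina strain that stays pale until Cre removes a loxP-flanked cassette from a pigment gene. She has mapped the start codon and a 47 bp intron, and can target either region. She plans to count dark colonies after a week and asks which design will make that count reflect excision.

Ignoring background, the dark fraction equals the excised fraction multiplied by the probability that an excisant looks dark. The cassette can abolish colour at either site, so that probability decides the design.

Excision leaves at least 34 bp, enlarging this intron to 81 bp or more and possibly forming a hairpin. Pigmentation can suffer despite preserved splice signals, causing undercounting. An upstream remnant can leave the probability near one.

She should therefore insert about 7 bp before the start codon, adding no new start codon. Since findings are few and mixed across labs, she should estimate that probability by growing PCR-confirmed excisants alongside wild type.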